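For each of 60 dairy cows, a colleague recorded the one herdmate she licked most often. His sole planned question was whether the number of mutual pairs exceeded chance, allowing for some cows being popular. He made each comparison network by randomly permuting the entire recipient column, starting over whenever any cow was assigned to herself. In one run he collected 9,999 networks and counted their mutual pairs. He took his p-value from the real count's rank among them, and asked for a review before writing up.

The analysis is sound, and the single run can stand.

The thing to look for in a test like this is whether each random network inherits most of its links from the preceding one. That can happen with edge switching, where thousands of samples may carry little independent information and significance may change sharply with the seed. Such results need confirmation from several chains.

His procedure permutes the entire column for every draw and abandons any invalid attempt completely. Nothing carries over between networks. Every cow keeps her one outgoing link and her original number of incoming links, duplicate links cannot occur, and all permitted arrangements are equally likely. This is exact independent sampling, so extra chains and autocorrelation checks are unnecessary.

He can finish in the normal way.

1. He should retain the number of mutual pairs as his statistic. It matches his question and involves no denominator that could shift during shuffling.

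2. He should state the rank calculation explicitly as p = (b + 1)/10,000, where b is the number of shuffled herds with as many mutual pairs as the real herd or more. Including ties matters because the counts are small whole numbers. The lowest attainable value is 0.0001, and the calculation requires no bell-shaped distribution.

3. He can compare that value directly with his chosen threshold, since he planned and tested only one pattern.

4. He should divide the real count by the average shuffled count and present both numbers beside this ratio, so that readers can judge the size of any excess.

5. His methods should describe the full permutation, the restart rule and the number of accepted networks.

If the p-value falls below his threshold, he can conclude that cows in this herd favour each other mutually more often than their popularity alone would predict.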